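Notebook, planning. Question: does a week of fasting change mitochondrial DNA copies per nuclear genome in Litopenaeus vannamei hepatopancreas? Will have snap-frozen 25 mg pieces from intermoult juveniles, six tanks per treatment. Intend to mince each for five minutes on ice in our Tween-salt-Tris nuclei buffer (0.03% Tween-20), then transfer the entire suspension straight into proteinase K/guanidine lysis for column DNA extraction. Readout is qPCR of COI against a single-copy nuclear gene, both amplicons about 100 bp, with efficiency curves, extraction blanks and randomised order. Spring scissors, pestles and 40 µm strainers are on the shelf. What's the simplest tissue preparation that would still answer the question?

What I need from the preparation is total DNA with the mitochondrial and nuclear fractions in their original proportions. Nothing downstream requires intact nuclei. Transferring the entire suspension would avoid losing mitochondria in a supernatant, so the mince does not obviously fractionate anything, but it also provides no separation I can use. The strainer could only remove material that ought to be counted.

Are those five minutes harmless, though? Hepatopancreas is a digestive gland, rich in nucleases and proteases, and freezing will have ruptured its compartments. I would be thawing it in a mild buffer with nothing to denature those enzymes. Ice slows them, and 100 bp amplicons tolerate considerable fragmentation, so the ratio might survive. Still, mitochondrial DNA and nucleosomal DNA need not decay equally fast, and fasting may itself change digestive enzyme activity. That creates a risk of treatment-dependent bias which blanks, efficiency curves and randomisation would not reveal.

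Would dropping the mince leave tissue undigested? This organ is soft, with no cuticle to break, and a pestle followed by proteinase K should disperse it readily. Crushing it in the lysis solution also gets guanidine into the centre faster than leaving a whole piece to soak.

Fed glands will probably carry more lipid, which could affect column yield or inhibit PCR. However, both targets come from the same eluate, so overall yield cancels, and the planned dilution curves should expose appreciable inhibition. I see no reason for an extra cleanup. Shrinking cells will likewise alter DNA per milligram, which the nuclear denominator already handles.

I'll put each piece, still frozen, directly into the proteinase K/guanidine lysis mix, crush it immediately with a pestle, digest until no tissue remains and continue to the column. The nuclei buffer, scissors and strainers can stay on the shelf. I'm confident this shorter route answers the question, and my one precaution is to keep every piece on dry ice until its turn.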